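How much of something occupies a state depends on how fast it leaves as well as how fast it enters. I've just read two likely examples.

The bacterial protein ParB snaps shut to load onto DNA, yet hardly any is found shut in cells, probably because nucleotide hydrolysis soon reopens it. Mutants unable to hydrolyse collect in the closed form, even away from DNA.

Among mouse abdominal macrophages, those with less of the transporter CD36 on their chilled surface take up more fatty acid. They may store it internally and send it out when warm. Neither snapshot reports the activity behind it.

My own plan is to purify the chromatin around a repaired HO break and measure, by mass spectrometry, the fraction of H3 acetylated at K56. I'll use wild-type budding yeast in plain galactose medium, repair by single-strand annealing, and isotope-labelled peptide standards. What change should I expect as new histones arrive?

This is another occupancy measurement, and briefly occupied states look rare. Acetylated H3 corresponds to shut ParB or surface CD36, and deacetylation is the way out. I could measure the fraction perfectly and still badly undercount new histones.

ChIP at such breaks gives an essentially flat ratio although the checkpoint is on, with fast sirtuin action the probable cause. I suspect the spectrometer will say the same. To find out, I'll compare untreated cells with cells given 25 mM nicotinamide before reassembly. The ParB mutants remind me that blocking removal can raise a signal elsewhere too, so I'll also purify an uncut locus. Since the rise seen by ChIP is temporary even with inhibitor, I'll harvest repeatedly as repair product appears, and look for a brief peak specific to the treated break.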